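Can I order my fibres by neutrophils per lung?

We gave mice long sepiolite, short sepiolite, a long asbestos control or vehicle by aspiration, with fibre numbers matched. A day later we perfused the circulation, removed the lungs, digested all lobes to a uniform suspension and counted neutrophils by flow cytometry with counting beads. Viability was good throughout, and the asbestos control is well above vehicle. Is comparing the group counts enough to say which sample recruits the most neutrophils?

Yes, go ahead and compare them. Calculate neutrophils per lung as neutrophil events divided by bead events, multiplied by beads added, and divided by the fraction of the digest in the tube. Plot each mouse, compare groups by analysis of variance, on log counts if the spread grows with the mean, and give the order with confidence intervals. Leave groups tied where the data cannot separate them.

The time to doubt such an order is when the cells come from bronchoalveolar lavage. A wash samples only free cells in the airspaces it reaches. Long mineral fibres can produce congestion and aggregates that may hold cells back, making a badly affected lung look mild. Those experiments need sections from unlavaged lungs taken at the same time before anyone ranks the fibres.

You digested every lobe, however. Cells in the interstitium or behind a blocked airway did not have to wash out to be counted, so that concern gives you no reason to add animals. Describe your result as neutrophil recruitment at one day.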